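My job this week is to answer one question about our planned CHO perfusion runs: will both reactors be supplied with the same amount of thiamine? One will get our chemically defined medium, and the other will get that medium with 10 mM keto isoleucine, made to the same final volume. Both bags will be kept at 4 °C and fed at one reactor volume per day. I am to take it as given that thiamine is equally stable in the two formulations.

Keto isoleucine would give me pause if the question concerned riboflavin. It can deplete that vitamin in refrigerated CHO medium before cells touch it, so I would need an inlet measurement for each bag. But I am only being asked about thiamine, which the additive leaves essentially unchanged here, and I am drawing no conclusions about growth. Supply per reactor volume is perfusion rate times inlet concentration, and both terms match. I'll use the common thiamine concentration and report that the reactors will be equally supplied.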